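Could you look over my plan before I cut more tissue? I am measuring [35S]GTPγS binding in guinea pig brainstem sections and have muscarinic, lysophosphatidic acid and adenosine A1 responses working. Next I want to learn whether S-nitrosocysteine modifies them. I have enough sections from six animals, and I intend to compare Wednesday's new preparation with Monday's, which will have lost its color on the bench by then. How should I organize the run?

Give Monday's solution its own treatment group, because you cannot yet call it a negative control. In rat brain sections, S-nitrosocysteine left for two days in light and air can almost eliminate stimulated binding, although fresh donor enhances muscarinic responses. Using such a stock as your reference could make even an inhibited response look enhanced.

1. Make donor immediately before use by mixing equal volumes of 100 mM sodium nitrite, 150 mM HCl and 100 mM cysteine. After ten minutes in darkness, neutralize with 1.5 volumes of 100 mM NaOH. Check the concentration near 335 nm.
2. Assign adjacent sections to no treatment, pH-matched vehicle, fresh donor at 0.5–1 mM, or equally diluted aged stock.
3. Treat for an hour during GDP loading, protected from light, with 1 mM EDTA and no dithiothreitol.
4. Measure all three receptors and basal binding under every treatment, since fresh donor can raise basal binding. Calculate 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal).
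5. Examine the aged group against untreated and vehicle sections. A1 is especially informative because fresh donor should barely affect it. If it vanishes along with the other responses, suspect nonspecific interference and disqualify the stock.
6. In parallel sections, add 1 mM dithiothreitol or reduced glutathione during radioligand labeling. Fresh-donor effects should disappear.
7. Repeat with fresh S-nitrosoglutathione, and compare with nitroprusside and 8-bromo-cGMP. A reversible effect confined to S-nitrosothiols supports S-nitrosylation, although S-thiolation could also explain it.

The evidence about aging is qualitative and limited to one donor under one condition. Decomposition products are the likely cause, but the active species, its rate of appearance and its reversibility are unknown. Your guinea pig sections may behave differently, and step 5 will tell you. If Monday's solution proves inactive there, you can use it as a control.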